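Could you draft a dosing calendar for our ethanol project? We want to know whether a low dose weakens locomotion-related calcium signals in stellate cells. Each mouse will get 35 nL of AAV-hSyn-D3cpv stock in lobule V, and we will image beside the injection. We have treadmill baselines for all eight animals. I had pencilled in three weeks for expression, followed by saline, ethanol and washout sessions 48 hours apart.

Move those sessions to days 5, 7 and 9, counting injection as day 0. These interneurons are bright by days 3–4, but may stay usable only until about day 6, or day 12 with mannitol. By week three many could be dead, and continuing decline could pass for an ethanol effect.

1. Finish treadmill and injection habituation before surgery.
2. With protocol approval, give 15% mannitol intraperitoneally at 30 mL/kg, 15 minutes before the virus.
3. Adopt day 10 as a cautious deadline. The latest start is deadline − (sessions − 1) × spacing, so 10 − 2 × 2 = day 6.
4. Allow three days of recovery, then practice head fixation and map cells if the mouse is well.
5. Give half the mice ethanol first and half saline first.
6. Take structural stacks at each session and on day 12. Flag recordings that shortly precede axon beading or cell loss.

The evidence for these dates is thin, so first follow your batch with stacks every two days from day 3. Finish two to three days before damage appears.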